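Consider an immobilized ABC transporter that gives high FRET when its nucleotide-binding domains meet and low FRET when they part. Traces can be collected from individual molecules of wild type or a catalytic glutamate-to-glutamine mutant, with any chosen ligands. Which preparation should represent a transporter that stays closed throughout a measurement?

Every trace consists of alternating closed and open intervals, cut short by bleaching. If their mean durations are C and O, closed occupancy is C/(C + O).

Occupancy therefore fixes only a ratio. Whenever reclosing is fast, a sample looks mostly closed even if C is modest. Thus tethered bovine MRP1 in detergent at room temperature looks closed, although C is near 30 seconds for mutant and wild type alike. In TmrAB, the same substitution gives closures lasting many minutes.

It follows that C must be measured, with untrapped wild type as the baseline. Include vanadate-treated wild type as a second candidate, and measure occupancy too, because vanadate leaves some transporters largely open.

To see intervals end, record for several times the baseline C, using long frames and low power with ligands present. For independent, single-rate processes, opening and bleaching rates add. Hence C = 1/(k − b), where k is the rate at which closed intervals end from either cause and b is the separately measured bleaching rate.

Choose a mostly closed candidate only when its C clearly exceeds the baseline and its closures cover your measurement.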